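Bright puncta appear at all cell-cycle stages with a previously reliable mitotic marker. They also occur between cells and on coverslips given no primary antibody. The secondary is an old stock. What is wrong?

The old secondary has most likely aggregated. Puncta without primary rule out your mitotic marker as the source, and their presence between cells points to particles settling on the glass.

- Spin the secondary stock at 15,000 g or more for 10 minutes at 4°C, and pipette from the top. Dilute it freshly, typically 1:500 to 1:1,000. If the spots persist or the real signal is weak, replace it.
- Precipitate or microbial growth in the blocking buffer is the next suspect, since both can trap antibody. Make fresh buffer and pass it through a 0.22 µm filter.
- Drying during incubation can also leave deposits, especially near the edges. Use a humid chamber and give three five-minute washes in PBS with 0.1% Tween 20.

To tell these apart in one run, prepare four coverslips without primary, using unspun secondary, spun secondary, a borrowed fresh secondary and no secondary. Image them with identical settings. If spinning or replacing the antibody clears the spots, you have your answer. If all three antibody samples have them, suspect the buffer or drying. Spots without any secondary implicate fluorescent dirt on the glass or in the mountant, and often show in several channels.

Store the replacement in small aliquots in the dark, and avoid repeated freezing and thawing.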